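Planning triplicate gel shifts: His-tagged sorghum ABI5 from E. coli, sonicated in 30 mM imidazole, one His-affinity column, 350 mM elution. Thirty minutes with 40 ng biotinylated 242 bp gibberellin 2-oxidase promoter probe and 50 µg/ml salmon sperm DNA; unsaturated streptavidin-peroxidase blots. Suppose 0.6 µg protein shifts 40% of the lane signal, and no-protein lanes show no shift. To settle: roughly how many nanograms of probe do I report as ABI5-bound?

Report roughly 16 ng of probe as ABI5-bound, which is 40% of the 40 ng added, or about 0.1 pmol. Give the mean and spread of the three replicates, and state that it applies to 0.6 µg of protein under these binding conditions.

Bound and free probe carry the same biotin label, and the blots are unsaturated, so the shifted share of the background-subtracted lane signal is a reasonable estimate of the share of probe in complexes. The no-protein lanes show that the probe does not run at that position by itself.

One affinity column will leave some E. coli protein in the preparation, so could a contaminant be responsible for the shift? Loading in 30 mM imidazole removes most weakly binding host proteins, and the reaction contains plenty of competitor. Assuming a volume of about 20 µl, there is roughly 1 µg of salmon sperm DNA, a 25-fold mass excess over the probe. A contaminant with no sequence preference would have to shift around 400 ng of that DNA to carry 40% of the probe along, which is a lot to ask of a minor component of 0.6 µg of protein. A host protein with a strong preference for this particular plant promoter is unlikely. By contrast, ABI5 is a bZIP DNA-binding protein, and 0.6 µg supplies very roughly 7 pmol of dimer against 0.25 pmol of probe, ample even if only part of it is active. It is reasonable to assign the shift to ABI5.

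The figure is approximate because complexes can dissociate during the run and may transfer somewhat differently from free DNA, so extra decimal places would mean nothing. The entry should read: about 16 ng of probe bound (40% of input) at 0.6 µg ABI5.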